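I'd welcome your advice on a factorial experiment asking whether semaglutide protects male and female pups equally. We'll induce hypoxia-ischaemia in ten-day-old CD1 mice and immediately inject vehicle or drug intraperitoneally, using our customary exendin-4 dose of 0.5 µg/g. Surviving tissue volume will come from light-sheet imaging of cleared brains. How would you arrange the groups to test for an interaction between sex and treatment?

Fix the dosing first, or you may have no benefit to compare between sexes. Although 0.5 µg/g suits repeated exendin-4, that much semaglutide fails to lessen scored injury and brings on fast, day-long hypoglycaemia. Use 0.25 µg/g once, giving 2 mg/g glucose orally at the same time, for protection close to exendin-4's.

Within each litter and sex, randomise pups to this regimen or vehicle with glucose. Take blood glucose at 30 minutes, 2 hours and 24 hours, and review it alongside deaths before calling either sex unresponsive. Then model volume on sex, treatment and their interaction, allowing for litter.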